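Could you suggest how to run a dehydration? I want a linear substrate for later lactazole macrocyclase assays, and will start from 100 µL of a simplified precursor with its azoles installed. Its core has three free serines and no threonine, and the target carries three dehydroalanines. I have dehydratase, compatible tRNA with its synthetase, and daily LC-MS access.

The obvious method is to run to completion, which raises the question of whether more reaction could mean less product. That happens when extra drive opens an unwanted route, as when surplus diaminopropane crosslinker lowers a polymer's softening temperature, probably by forming rings instead of bridges. With natural lactazole precursor, exhaustive dehydration without macrocyclase converts a serine that should survive, despite the azoles, and the eventual product is 18 Da light.

Such overshoot needs a site that you want left alone. Your core has three available sites and you need all three converted, so the endpoint is your target.

Go ahead with 1–2 µM dehydratase, 10 µM tRNA, synthetase, glutamate and Mg-ATP overnight at 25 °C. Confirm completion by a loss of 54.03 Da, and continue incubating if partly dehydrated peptide remains.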